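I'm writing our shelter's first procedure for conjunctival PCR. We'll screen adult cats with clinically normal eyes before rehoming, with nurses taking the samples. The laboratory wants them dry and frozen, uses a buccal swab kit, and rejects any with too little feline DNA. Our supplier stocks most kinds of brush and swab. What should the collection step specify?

You're choosing something that has to transport a scant sample as well as detach it. Firm bristles help with detaching, but say little about whether a head reaches the surface, keeps its cargo or sheds it during extraction. Ordering by firmness could therefore leave you with weaker extracts and more cats to resample.

Specify a small flocked swab, rolled gently inside the lower eyelid and frozen dry at −20 °C. From healthy cats' eyes, expect about five to six times more host DNA than with a cervical cytology brush. It probably suits the conjunctival sac better, though the reason is unproven, and it is easier to handle too. Models vary, so to validate yours, pair it with a brush in about 28 uninfected cats, randomise the eyes, and have the laboratory report the albumin Ct difference for each cat.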